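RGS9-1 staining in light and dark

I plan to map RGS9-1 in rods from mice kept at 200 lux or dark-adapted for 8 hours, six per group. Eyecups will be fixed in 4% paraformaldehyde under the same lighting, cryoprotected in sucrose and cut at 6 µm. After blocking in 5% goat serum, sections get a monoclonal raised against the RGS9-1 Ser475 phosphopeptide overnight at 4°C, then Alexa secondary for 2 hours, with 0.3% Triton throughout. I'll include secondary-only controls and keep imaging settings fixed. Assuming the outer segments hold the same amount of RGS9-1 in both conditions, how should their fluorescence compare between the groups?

Immunofluorescence reports how much of an antibody's epitope is available. A monoclonal raised against the Ser475 phosphopeptide will most likely bind RGS9-1 only when that serine is phosphorylated, so its signal depends on both the amount of protein and the fraction carrying the phosphate. That fraction is regulated by light: Ser475 is phosphorylated in dark-adapted rods and becomes much less so on illumination. For mouse rods, 200 lux is substantial light, and fixing under each group's lighting should largely preserve the difference.

The dark-adapted outer segments should therefore be brighter, and the light-adapted ones weaker, possibly near background, even with identical amounts of RGS9-1. This could easily be misread as light causing the protein to leave the outer segment or be degraded. Secondary-only controls and fixed imaging settings would not expose the mistake, because the difference comes from specific primary antibody binding.

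To map the protein itself, use an antibody that recognises RGS9-1 regardless of phosphorylation, which should give similar fluorescence in both groups. Pretreating a dark-adapted section with phosphatase would confirm whether your monoclonal needs the phosphate.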